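An input too small to trigger a working system makes it look broken. For example, neurons can be labelled with a fluorescent vector that is switched on by a second, diluted vector. A dilution that lights hippocampal cells leaves most infected Purkinje cells dark, apparently because their switching threshold is higher. Darkness therefore need not mean failed delivery.

Exercise.

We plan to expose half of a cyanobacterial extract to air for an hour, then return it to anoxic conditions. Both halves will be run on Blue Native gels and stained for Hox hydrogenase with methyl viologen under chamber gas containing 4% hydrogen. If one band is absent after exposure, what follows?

Solution. The verdict rests on one low input, below which reduced responsiveness and destruction look identical. Hydrogen matches the switching vector, and the air-exposed complex matches the Purkinje cell. Since hydrogen also helps reactivate oxidized enzyme, a recoverable complex could be declared destroyed.

It follows only that this form doesn't stain at 4%. Dilute hydrogen can hide even major Hox forms, and a band lost after air exposure can still stain under the pure gas. To list the survivors, seal a duplicate gel in anoxic dye solution, flush with 100% hydrogen at a safely vented station, and keep it there until new bands cease. Match load, dye and time, and retain the chamber gel only as the comparison.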